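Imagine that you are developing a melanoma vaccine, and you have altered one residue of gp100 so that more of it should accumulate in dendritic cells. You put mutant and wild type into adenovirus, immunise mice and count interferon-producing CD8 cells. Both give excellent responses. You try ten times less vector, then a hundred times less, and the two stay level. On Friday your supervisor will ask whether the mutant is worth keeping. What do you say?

Say that it needs a harder test. Think about what you changed when you diluted the vector. You reached fewer cells, but each one you reached may still have been packed with gp100, so a better design had nothing to add. We have limited evidence here, and that mechanism is a working idea, but you can check your own mutant.

Above all, weaken the delivery format. Prime and boost intramuscularly with about 1.5 micrograms of mRNA in lipid nanoparticles, having confirmed that wild type gives a real response well short of the adenoviral one. Start with ten mice a group, restimulate with wild-type peptides, and put a confidence interval on the ratio.

And since you designed this for dendritic cells, try human ones, which may reveal something mouse cells miss. Split cells from about six donors between the two vectors, and measure antigen and viability at 48 hours.

If the mutant wins repeatedly, folds properly and loses nothing in your intended vector, keep it and test tumour protection. If these comparisons also rule out a useful gain, let it go.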